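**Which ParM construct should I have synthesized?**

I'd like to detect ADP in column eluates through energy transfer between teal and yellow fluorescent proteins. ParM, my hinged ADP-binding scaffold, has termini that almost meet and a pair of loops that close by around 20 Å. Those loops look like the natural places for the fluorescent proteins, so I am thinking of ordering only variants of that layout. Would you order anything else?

Order terminal fusions as well. In ParM they give a working sensor, with a ratio change of up to roughly 10% in solution, and more candidates in bacterial screening than those loop insertions. Transfer depends on orientation too, so distance moved is an incomplete guide, although rotation is only one possible explanation for this response. Using matched fluorophore pairs, screen equal numbers of desalted lysates with and without ADP at fixed pH. Confirm opposing donor and acceptor changes with purified protein, then keep the terminal design unless the insertions respond better.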